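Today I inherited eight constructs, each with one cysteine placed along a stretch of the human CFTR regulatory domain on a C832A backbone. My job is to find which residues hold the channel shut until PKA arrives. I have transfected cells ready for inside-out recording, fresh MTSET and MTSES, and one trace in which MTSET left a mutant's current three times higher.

A trace like this arises from everything the reagent modifies in the patch, and this backbone still carries native cysteines. MTSET can double or triple its current, phosphorylated or otherwise. My inherited trace may thus owe nothing to the new cysteine, however well it withstands washing. A convincing site would look more like ten- to twentyfold.

So plain C832A goes on the rig first, especially as other groups' experience is mixed. Every construct then gets the same sequence: at least three minutes in 1 mM ATP, 50 µM MTSET until steady, a check with more reagent, washout in ATP, and 75 nM PKA.

After subtracting leak, I will divide the post-MTSET current by the ATP baseline and require a value significantly above the backbone's. Because that baseline is tiny, I will also report post-MTSET current as a fraction of the PKA plateau. Hits get followed up with alanine, lysine and post-PKA treatment.

MTSES stays out of the screen. I expect 50 µM to inhibit the backbone deeply and for good, which spare patches can verify.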